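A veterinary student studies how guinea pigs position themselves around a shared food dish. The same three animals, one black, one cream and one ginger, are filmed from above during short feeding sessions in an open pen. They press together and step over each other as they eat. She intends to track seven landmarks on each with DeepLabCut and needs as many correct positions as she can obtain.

**1. The coats identify all three animals, and nobody leaves view. What setup does this allow?**

She can use a single-animal project (`multianimal=False`) with 21 body parts, one per animal and landmark, such as `cream_nose` and `ginger_nose`. She labels all three in each training frame, includes plenty of jostling, and connects only parts of the same animal. The network then predicts every part with its identity attached.

**2. Why not simply train multi-animal mode on more frames?**

That mode must build individuals from detections and follow them over time. Crowding at the dish makes it omit points and switch identities, a weakness that further annotation hardly reduces. It could still be preferable if the animals often hid in shelters, or if errors cost more than gaps.

**3. How can she tell whether the change helped?**

Experience beyond mice is thin, so she should score both modes on held-out crowded and uncrowded frames. She counts predictions with the right animal and landmark within a preset distance, then divides by all hand-labeled points. Dividing by predicted points would conceal omissions.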